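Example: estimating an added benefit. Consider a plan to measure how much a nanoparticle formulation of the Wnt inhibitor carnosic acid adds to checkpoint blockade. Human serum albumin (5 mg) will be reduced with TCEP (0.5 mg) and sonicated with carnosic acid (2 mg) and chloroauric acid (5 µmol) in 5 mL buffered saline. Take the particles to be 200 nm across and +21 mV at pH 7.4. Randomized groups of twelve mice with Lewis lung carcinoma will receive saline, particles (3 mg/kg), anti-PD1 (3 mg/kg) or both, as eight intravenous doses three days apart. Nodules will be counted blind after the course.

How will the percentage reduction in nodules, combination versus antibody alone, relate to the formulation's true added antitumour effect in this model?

The percentage reduction should be a fair estimate of the formulation's added effect on nodule number at this dose and schedule, with sampling error in either direction.

The two groups receive the same antibody and differ only in whether they also receive particles. Randomization balances tumour establishment on average, and blind counting keeps expectations out of the score.

One might wonder whether the gold, the albumin or the particles' positive charge contributes something apart from carnosic acid. Cationic particles of this size will pick up plasma proteins, and many will be taken up by phagocytes, which could affect both delivery and immunity. That would matter if the aim were to credit the benefit to Wnt inhibition, which would need a drug-free particle control. Here the quantity sought is the effect of the whole formulation, so any action of the carrier, and any loss to the liver or spleen, is properly part of it.

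The estimate is 100 × (1 − mean combination count / mean antibody count). For illustration, means of 10 and 20 nodules give a 50% reduction. If counts vary between mice with a standard deviation of about 40% of the mean, twelve per group would give a 95% confidence interval of roughly 30% to 65%. The saline and particle-only groups then show how that gain compares with what the formulation achieves on its own.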